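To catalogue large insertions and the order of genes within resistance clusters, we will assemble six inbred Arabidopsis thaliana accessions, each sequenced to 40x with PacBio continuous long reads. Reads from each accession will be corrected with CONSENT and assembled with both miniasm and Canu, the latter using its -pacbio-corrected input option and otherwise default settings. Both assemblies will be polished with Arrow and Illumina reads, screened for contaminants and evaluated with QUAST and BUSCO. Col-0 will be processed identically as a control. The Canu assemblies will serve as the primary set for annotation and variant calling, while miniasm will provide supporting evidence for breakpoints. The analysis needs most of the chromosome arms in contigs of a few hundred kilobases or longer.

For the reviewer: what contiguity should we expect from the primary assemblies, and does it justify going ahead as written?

The contiguity of the primary assemblies depends on whether CONSENT's output is as accurate as Canu assumes. The -pacbio-corrected option skips Canu's own correction, and the default settings then accept overlaps differing by no more than about 4.5 percent. That limit suits reads Canu has corrected itself, which typically retain around 1 percent error. Because both reads contribute errors to an overlap, residual error much above 2 percent per read will cause true overlaps to be rejected.

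Continuous long reads begin at roughly 10 to 15 percent error, and nothing in the proposal establishes that CONSENT will bring them below that threshold along their full length. Poorly corrected stretches could be trimmed away or cause reads to be split, reducing both length and usable coverage. Canu could then finish normally yet produce contigs of only tens of kilobases, with parts of the arms missing. I regard this as a substantial risk, though I cannot predict its severity without knowing the corrected read accuracy.

The material itself gives little reason for concern. Inbreeding largely removes breaks caused by heterozygosity, 40x is adequate for this small genome, and unresolved centromeres do not affect a target confined to the arms. However, the later steps would not repair lost overlaps. Arrow and Illumina polishing improve bases without joining contigs, and BUSCO can look respectable while resistance clusters lie in pieces. Miniasm tolerates noisier reads and might be much more contiguous, but it is assigned only a supporting role. Col-0 would expose the problem, although as written nothing depends on its result.

I would therefore not approve the plan unchanged. The authors should give Canu the raw reads with -pacbio-raw and let it perform its own correction, keeping CONSENT for the miniasm assemblies. This costs computing time but no new sequencing. With typical read lengths, I am fairly confident it will give a contig N50 in the megabase range, although the longest tandem clusters may still break. They should run Col-0 first and proceed with the six accessions once most of its reference arms are covered by correctly ordered contigs of at least a few hundred kilobases.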